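An electrochemist would assume that a tired platinum electrode needs a positive cleaning voltage. But in a glucose sensor where nickel does the oxidizing, mildly positive holds make the fading worse. The product, gluconate, possibly stays on the nickel from scan to scan, and a mildly negative hold helps.

I also read about coating graphite from two merging reagent streams. Slower flow thickens the film only up to a point, and then thins it, probably because the byproduct iodine lingers and captures the film-building radicals. In both cases, something the process releases seems to stay around and govern what happens next.

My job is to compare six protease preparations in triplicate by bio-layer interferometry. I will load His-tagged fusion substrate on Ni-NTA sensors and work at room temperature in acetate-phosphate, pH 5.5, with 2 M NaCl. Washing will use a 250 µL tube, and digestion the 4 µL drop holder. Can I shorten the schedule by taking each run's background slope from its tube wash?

I would be measuring background where released material disperses, and applying it where that material stays close. My counterpart to gluconate and iodine is intact substrate, which slips off nickel in acid. A tube loses about 2.5% per minute. In a drop, net loss essentially stops, probably because the protein rebinds, while cleaved fragments lack the tag and still leave. Subtracting the tube slope would make every rate too low and could erase a weak preparation. Unlike the electrochemist, I want this accumulation.

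So all eighteen runs get a 60-second tube wash, without waiting for flatness, and then 30 seconds in a fresh 4 µL drop, where I expect a level baseline. I will replace that drop with protease and fit from about 2 to 10 seconds. I will also schedule buffer-only and inhibited-enzyme runs in drops, and subtract only a blank rate measured there.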